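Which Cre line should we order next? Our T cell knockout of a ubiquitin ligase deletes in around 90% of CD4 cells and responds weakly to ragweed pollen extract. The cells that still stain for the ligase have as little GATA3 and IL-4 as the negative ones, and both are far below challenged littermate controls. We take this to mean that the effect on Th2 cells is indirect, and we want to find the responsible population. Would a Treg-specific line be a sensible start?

Your ligase-positive cells are only a tenth of the population, and they are impaired too. Th2 differentiation feeds on IL-4 from other responding T cells, so you could get exactly this pattern if every cell needed the ligase for itself. The deleted cells would fail for lack of ligase, and the escapers for lack of IL-4.

Hold the order and make mixed chimeras. Put CD45.2 mutant and CD45.1/CD45.2 control marrow, 1:1, into irradiated CD45.1 recipients. That should lift ligase-sufficient cells from 10% to 55%. Make control-only chimeras too, and allow at least eight weeks before giving ragweed.

Gate live single CD4 cells by donor, dropping host cells, and use your ligase stain to keep escapers from diluting the mutant result. Compare GATA3+ IL-4+ frequencies with a paired test.

If controls respond well and mutants do not, study the ligase in Th2 cells themselves. If both recover, looking for another population makes sense. If neither does, use less mutant marrow. The IL-4 account rests on slim evidence, so also genotype sorted escapers to check that both alleles are intact.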